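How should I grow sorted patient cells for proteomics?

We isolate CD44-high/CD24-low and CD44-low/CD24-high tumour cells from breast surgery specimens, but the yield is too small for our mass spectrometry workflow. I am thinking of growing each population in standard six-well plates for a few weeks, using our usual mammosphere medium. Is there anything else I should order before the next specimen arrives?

Sorted phenotypes depend on both medium and attachment. On plastic, mammosphere medium lets transformed mammary stem-like cells produce CD24-high epithelial cells inside two weeks, while their non-stem counterparts die. Both can stay stable for about a month attached in DMEM:F12 (1:1) with foetal calf serum (10%), EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL), so order those. Experience across labs is mixed, and patient cells may behave differently. Give both fractions 14 days in each medium, and choose whichever preserves viability, CD44/CD24 staining and morphology in both.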